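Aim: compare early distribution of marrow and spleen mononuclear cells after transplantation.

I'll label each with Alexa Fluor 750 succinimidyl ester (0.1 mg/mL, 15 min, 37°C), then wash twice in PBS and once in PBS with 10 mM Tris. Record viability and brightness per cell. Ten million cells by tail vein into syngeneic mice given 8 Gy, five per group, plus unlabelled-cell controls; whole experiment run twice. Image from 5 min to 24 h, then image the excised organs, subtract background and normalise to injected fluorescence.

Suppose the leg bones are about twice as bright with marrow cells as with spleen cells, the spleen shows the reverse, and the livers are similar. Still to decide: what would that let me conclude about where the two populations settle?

I could conclude that, over the first day, each population preferentially settles in its organ of origin. Relative to the dose, about twice as much marrow-cell label reaches the leg bones, about twice as much spleen-cell label reaches the spleen, and liver uptake is similar.

Marrow cells may take up more dye than small splenic lymphocytes, but normalising to injected fluorescence accounts for that. Besides, a simple difference in brightness or dose would shift every organ in the same direction, and could not produce a reversal between bone and spleen. The similar livers also argue against one preparation being much more damaged and cleared.

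Bone and spleen attenuate light differently, but I am comparing each organ with the same organ in the other group, so this cancels. Imaging excised organs confirms where the signal comes from.

I'll report the marrow-to-spleen-cell signal ratio for each organ, with its spread across mice and both runs, as a relative measure of early localisation of the two whole populations.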